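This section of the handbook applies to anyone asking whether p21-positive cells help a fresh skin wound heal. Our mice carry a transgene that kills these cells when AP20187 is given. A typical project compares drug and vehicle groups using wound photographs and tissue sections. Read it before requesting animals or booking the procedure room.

1. Breed homozygotes for both groups, confirmed by insertion-site PCR, because one copy may supply too little caspase.
2. Give 2 mg/kg just before wounding, because stored mRNA yields p21 in as little as 90 minutes.
3. Compare area relative to baseline on days 1–3, when these cells matter most.
4. Verify loss of p21 protein staining at 24 hours in each skin layer, because results differ between laboratories.
5. If heterozygotes show nothing, repeat the regimen in homozygotes, because failed killing makes cells look unnecessary.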